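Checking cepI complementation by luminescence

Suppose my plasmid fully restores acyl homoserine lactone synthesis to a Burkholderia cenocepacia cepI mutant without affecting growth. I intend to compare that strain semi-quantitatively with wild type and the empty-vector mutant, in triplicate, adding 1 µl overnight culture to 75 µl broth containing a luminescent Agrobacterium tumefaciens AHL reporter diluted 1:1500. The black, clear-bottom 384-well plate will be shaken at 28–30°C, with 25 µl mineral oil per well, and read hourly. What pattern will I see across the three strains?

Let's imagine we got the wrong answer despite tidy replicates and a dark mutant, and trace it backwards. Could the small wells be responsible? A 384-well plate mixes poorly, and oil slows oxygen delivery, which matters for both growth and luciferase. But all three strains share that geometry, and oxygen does pass through mineral oil. To erase the contrast, the wells would have to suppress light almost completely. A lower or later peak is much more likely.

Next we look at what a dark mutant cannot tell us, which is whether the reporter stayed healthy. We are adding live Burkholderia at about 1:76 against a reporter at 1:1500, roughly a twentyfold head start if the starting cultures are similarly dense. It could eventually crowd out the reporter. However, the inoculum brings AHL with it, the producers make more as they grow, and TraR-based reporters respond sensitively to CepI's main product, C8-HSL. Induction should therefore begin while the wells are still dilute. Since our strains grow equally, competition should mostly trim the late signal without changing the ranking.

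Finally, a saturated reporter could make partial restoration look complete. That limits how precisely we can equate two bright strains, but it cannot mislead us much when restoration really is full.

So we expect wild type and the complemented mutant to rise well above background over several hours, with broadly similar curves that later plateau or decline. The empty-vector mutant should stay at or near reporter background. We should compare them during the rising phase, treating brightness as semi-quantitative.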